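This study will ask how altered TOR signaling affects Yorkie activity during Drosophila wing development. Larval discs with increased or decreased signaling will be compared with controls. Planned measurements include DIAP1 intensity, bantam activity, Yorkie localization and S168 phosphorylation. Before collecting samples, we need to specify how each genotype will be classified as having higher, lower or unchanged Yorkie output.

The primary outcome will be pouch expression of two added transcriptional reporters, fj-lacZ and 2B2C-lacZ. The originally planned measurements will be secondary because they can misclassify genotypes. Excess TOR reduces DIAP1 and bantam activity with no detectable reporter change, whereas TOR inhibition in the pouch increases nuclear Yorkie and reduces its phosphorylation as targets decline.

Each comparison will include driver-only and Yorkie RNAi groups sharing one driver and temperature. A reporter will qualify for analysis only if RNAi lowers it, and any that fails will be replaced. DIAP1 and bantam will be imaged together with a reporter.

We will treat each disc as one observation and express its background-corrected reporter intensity relative to the control mean. Consistent decreases across qualifying reporters will be classified as lower output, and consistent increases as higher output. Steady signals will be recorded as no detectable change, because lacZ persistence could hide a modest decline.

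Secondary outcomes will appear beside the reporter results. Wherever they disagree, the classification will follow the qualifying reporters.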